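Can a simplified assay make something potent look feeble? Antibodies can prompt white cells to swallow malaria parasites at doses that do almost nothing for beads carrying the parasite's coat protein. Possibly the dense natural coat engages them better. A protein removed from its normal company may give a poor account of itself.

**Exercise**

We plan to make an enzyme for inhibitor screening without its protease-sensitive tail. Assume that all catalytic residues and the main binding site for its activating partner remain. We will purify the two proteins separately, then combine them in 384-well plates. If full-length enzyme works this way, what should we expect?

**Solution**

Like the protein on the bead, the shortened enzyme is prepared outside its natural assembly. It may work, but it could also read as dead, costing us a useful screening reagent.

What the analogy cannot tell us is that timing matters. A truncation can be inactive after mixing, despite binding, and active after co-expression. The probable reason, on slender evidence, is that the partner shields a sticky surface from the outset, whereas intact enzyme can recover later using its tail. The full-length result therefore guarantees nothing.

Co-express the truncation itself with the partner, gel filter the complex, and compare it with the mixture at equal enzyme concentration and saturating partner.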